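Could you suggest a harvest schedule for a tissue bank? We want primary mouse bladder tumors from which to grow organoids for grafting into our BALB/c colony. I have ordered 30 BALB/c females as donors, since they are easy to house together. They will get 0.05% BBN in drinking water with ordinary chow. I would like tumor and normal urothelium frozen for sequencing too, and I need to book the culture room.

Most people would wait about six months and harvest the bladders. With your donors, that risks losing many animals first and discarding most of the tumors. By 17–20 weeks, roughly 85–90% of evaluable chow-fed BALB/c females can be expected to have renal pelvic or ureteral carcinoma, which is also the likeliest reason for wasting or death. Only about one in six will have bladder cancer.

For bladder organoids, use C57BL/6 males and change your graft hosts to match. If upper tract organoids would serve, keep your order and proceed as follows.

1. Specify a single chow, since purified feed can change where tumors arise.
2. Watch for weight loss, hunching, and bloody urine from month one.
3. Book the room for about week 17, and harvest declining donors sooner.
4. Remove both kidneys, both complete ureters, and the bladder, and confirm each culture's source by histology.
5. Take normal tissue from untreated mice, because the tumor-free side also carries mutations.

The evidence is narrow, so verify site and timing in a few donors first.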